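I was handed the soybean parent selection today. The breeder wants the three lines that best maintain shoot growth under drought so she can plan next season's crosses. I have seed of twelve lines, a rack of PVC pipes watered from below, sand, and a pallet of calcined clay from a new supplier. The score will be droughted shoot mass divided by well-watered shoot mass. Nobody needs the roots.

Every score depends on healthy controls, and bare PVC can leave soybean stunted and shallow-rooted even with ample water. I cannot assume that cancels in a ratio. I will put open-bottomed polyethylene sleeves in all pipes, including borders. The evidence is narrow and the cause unknown, but I would want replicated lined and unlined pipes to match in shoot mass and rooting depth before skipping them.

First I will raise plants to maturity in the new clay, since good wicking does not rule out necrosis or early death.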